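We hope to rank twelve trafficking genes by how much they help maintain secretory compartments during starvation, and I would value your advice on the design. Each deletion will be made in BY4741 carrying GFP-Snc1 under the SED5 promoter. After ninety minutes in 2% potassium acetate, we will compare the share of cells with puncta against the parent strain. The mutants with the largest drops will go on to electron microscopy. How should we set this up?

Change the reporter before you make the deletions. Your parent strain would already show diffuse GFP-Snc1 in almost every starved cell, leaving no room to detect a drop. Equally weak expression of GFP-Snc2 gives a few bright, enlarged puncta, which provides the baseline that your ranking needs.

1. Build the parent with a single GFP on the N-terminus of Snc2, integrated at SNC2 under the SED5 promoter.
2. Add Drs2-3xmCherry and confirm that it overlaps with Snc2 in acetate. Tlg2 can also identify these trans-Golgi compartments, but pairing GFP-Tlg2 with mCherry-Snc2 leaves you with a dim SNARE signal.
3. Make the deletions, then image each strain during growth, in the first 45 minutes of starvation, and between 60 and 90 minutes.
4. Keep the timing matched across strains. The parent should have around two Drs2 foci per cell, but the number declines, so a late sample could resemble a defect.
5. Record the share of cells with foci separately for each channel before calculating overlap.

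Choose the mutants for electron microscopy by their loss of Snc2 puncta relative to the parent, with the Drs2 counts alongside.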